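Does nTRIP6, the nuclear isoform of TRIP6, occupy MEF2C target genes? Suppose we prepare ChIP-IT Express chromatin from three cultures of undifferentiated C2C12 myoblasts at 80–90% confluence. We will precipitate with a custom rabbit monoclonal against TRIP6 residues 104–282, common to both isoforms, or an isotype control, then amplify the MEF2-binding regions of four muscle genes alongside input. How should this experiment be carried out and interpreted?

My first question is whether an antibody recognising both isoforms can report on nTRIP6. Full-length TRIP6 carries a nuclear export signal and is mainly cytoplasmic, whereas nTRIP6 lacks that signal. The long form would have to supply much of the DNA-crosslinked pool to mislead me, which is unlikely, although the antibody alone cannot prove isoform identity.

Could the antibody recognise another chromatin protein? An isotype control would not expose that, but the other protein would need both to mimic this monoclonal's epitope and to occupy these particular sites. The antigen lies largely outside the conserved LIM domains, and nothing here suggests cross-reaction. Loss of signal after Trip6 knockdown would be useful confirmation.

I would harvest the cultures in growth medium before they become confluent, fix with 1% formaldehyde for about ten minutes, quench, isolate nuclei and shear to roughly 200–500 base pairs. I would reserve input, precipitate equal chromatin with equal antibody amounts, reverse the crosslinks and run qPCR. Each site would be expressed as percent input, alongside a region lacking MEF2 sites to establish background.

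Consistent enrichment over both the isotype and that region would support nTRIP6 occupancy at these MEF2C target regions in myoblasts, probably through protein tethering. Showing recruitment by MEF2C would take MEF2C depletion, and showing simultaneous occupancy would take sequential ChIP. A negative result would be less decisive, because indirectly bound cofactors can crosslink inefficiently.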